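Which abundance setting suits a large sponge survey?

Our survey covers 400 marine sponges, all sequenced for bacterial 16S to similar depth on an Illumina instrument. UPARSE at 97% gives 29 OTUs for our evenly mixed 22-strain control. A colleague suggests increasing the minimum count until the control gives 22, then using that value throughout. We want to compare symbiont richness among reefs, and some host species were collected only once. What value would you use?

Best answer: I would begin at 0.005% of the whole table and be prepared to go lower. Your control has no rare members, so reaching 22 says nothing about how many real symbionts you would sacrifice.

Assuming non-16S reads were removed before clustering, discard OTUs seen only once or twice, then try the 0.005% filter. With N equally deep samples, an OTU unique to one needs N × 0.005% of that sample's reads. For you, that means 2%, so even this customary value could erase a substantial symbiont from a host collected once.

List the retained OTUs per sponge and control at several higher and lower values without looking at reef identity. Reduce the threshold if credible, locally abundant OTUs drop out. Then rarefy and check that reef differences survive the choice.

As for the extras, first verify that all 22 strains appear. UPARSE leftovers often come from cross-contamination, so search for them in the sponge libraries, and check for chimeric mosaics too. A several-fold excess would call for investigating contamination and revisiting the pipeline.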